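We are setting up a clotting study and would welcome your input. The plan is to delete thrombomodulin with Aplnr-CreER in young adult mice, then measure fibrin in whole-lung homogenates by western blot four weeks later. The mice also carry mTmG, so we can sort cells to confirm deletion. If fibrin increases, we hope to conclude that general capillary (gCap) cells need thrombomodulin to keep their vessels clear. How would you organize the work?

Reserve a lobe for sections. In mouse lung, this driver targets mostly gCap cells but also some arterial and venous endothelium, and a knockout made with it can produce mostly venous lesions. A homogenate hides that distinction. Stain fibrin in matched knockout and control reporter sections, identifying veins and arteries by anatomy plus Slc6a2 and αSMA, because their labeled cells share capillary markers. Report your CD31⁺ GFP⁺ sort as gCap-enriched Aplnr-lineage endothelium. Score capillaries, veins and arteries separately, and claim a capillary clotting defect only if the capillaries themselves accumulate fibrin.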